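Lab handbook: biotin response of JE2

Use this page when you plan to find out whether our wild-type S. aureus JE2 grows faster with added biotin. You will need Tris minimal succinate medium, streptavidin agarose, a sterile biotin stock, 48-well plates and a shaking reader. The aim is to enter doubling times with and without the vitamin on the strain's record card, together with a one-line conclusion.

1. Set the main run to 30°C. There, 4 nM biotin reduces JE2's doubling time by around a third in the depleted medium. At the usual 37°C, it gives no detectable speed advantage.
2. Stir autoclaved medium with 0.01% (v/v) streptavidin agarose for at least 18 hours at 4°C, because background biotin would blur the comparison.
3. Pass it through a sterile 0.2 µm filter before supplementing, since leftover beads would bind your addition.
4. Wash an overnight culture once to limit carryover, and dilute it to OD600 0.0001.
5. Prepare 500 µL triplicates with 0 and 4 nM biotin, plus a matching 37°C plate from the same inoculum. Outcomes vary from lab to lab, and this checks the pattern in our hands.
6. Add ΔbioA wells if available. Growth only with biotin confirms that depletion worked.
7. Shake and read every 15 minutes for up to 40 hours, as each doubling takes hours.
8. Record doubling times with their temperatures, and write the conclusion only once the 30°C values are in.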